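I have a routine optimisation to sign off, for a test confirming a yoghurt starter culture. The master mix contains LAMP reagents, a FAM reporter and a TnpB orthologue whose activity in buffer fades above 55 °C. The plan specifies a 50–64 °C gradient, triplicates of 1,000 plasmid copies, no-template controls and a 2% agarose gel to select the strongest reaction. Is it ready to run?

The controls are fine. What catches my eye is that both the range and the scoring serve the first half of a two-part process. If the second half is catalytic, a trickle of material can drive it, and maximising the first may just make conditions worse for the second.

Here the gel rewards DNA yield, while the finished test depends on a nuclease that is already fading across much of the gradient. I'd probably select a handsome ladder from a tube that barely fluoresces. For SfaTnpB with Bst 3.0, the best region is 46–48 °C, so this gradient would miss it entirely and be centred about ten degrees too high. Why that pair fails when hotter remains uncertain, and our orthologue needs its own measurement.

I'll revise the plan, because the optimum may be cooler than either enzyme's usual figures imply, with too little amplicon to see. The gradient becomes 42–54 °C in two-degree increments, and fluorescence over the matched control replaces the gel. I'll add tubes of heat-inactivated amplicon with and without primers and polymerase, and titrate down whatever suppresses cleavage. A second round at the cooler settings will go down to a few copies per microlitre. Whichever consistently detects least with clean controls gets checked against qPCR on yoghurt extracts and related cultures.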